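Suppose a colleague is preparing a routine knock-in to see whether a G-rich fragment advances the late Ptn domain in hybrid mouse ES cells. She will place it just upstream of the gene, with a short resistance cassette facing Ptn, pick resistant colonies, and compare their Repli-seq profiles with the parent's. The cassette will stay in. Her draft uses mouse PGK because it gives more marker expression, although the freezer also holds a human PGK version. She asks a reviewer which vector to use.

Marker expression would be a fair basis for choosing if she needed only resistant cells. For a timing experiment, her draft could give a convincing positive with an inert fragment. In this position, a short mouse PGK cassette makes the domain replicate earlier by itself, while human PGK in the same cassette has no detectable effect.

The lower expression is workable. Human PGK driving a 2.0-kb hygromycin-TK unit with a polyA signal supports selection at 350 µg/mL hygromycin. She should preserve that short, terminated design, since either promoter advances timing when it drives the full Ptn gene.

The draft also lacks a line carrying the cassette without the fragment. She needs one with either vector, because a promoter's behavior may change with the construct or site. Two independent clones should be profiled against the parent, using allele-specific log2(early/late) in 50-kb windows corrected for natural homolog differences.

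She should use the human PGK vector, confirm that those controls stay late, and measure the fragment's effect against them.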